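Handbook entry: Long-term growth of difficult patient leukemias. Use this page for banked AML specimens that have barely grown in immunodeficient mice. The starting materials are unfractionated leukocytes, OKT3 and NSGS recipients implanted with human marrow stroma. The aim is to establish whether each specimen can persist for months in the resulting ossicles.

1. Wait 4–8 weeks after implantation so that ossicles can form.
2. Coat T cells with 1 µg OKT3 per million leukocytes for 15–30 minutes, without washing.
3. **Deliver 0.4–1.0 million cells intravenously.** Injecting ossicles looks more economical, but T cells can escape OKT3 there and cause graft-versus-host disease before weak AML establishes. Intravenous cells populate ossicles comparably without irradiation. Essential local injections require prior T-cell depletion or blast purification.
4. Include ossicle-free recipients to measure the niche's effect.
5. Weigh and examine mice regularly, and stain blood monthly. Score human CD45-positive cells bearing CD33, CD34 or CD14 separately from those bearing CD3, using 1% for each. T-cell expansion calls for closer welfare checks.
6. At about 30 weeks or a humane endpoint, examine individual ossicles and marrow, because blood misses small grafts. Verify patient mutations in sorted blasts.

Support is limited and findings differ between labs. Test the procedure here with a weak specimen, since a vigorous one can mask surviving T cells.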